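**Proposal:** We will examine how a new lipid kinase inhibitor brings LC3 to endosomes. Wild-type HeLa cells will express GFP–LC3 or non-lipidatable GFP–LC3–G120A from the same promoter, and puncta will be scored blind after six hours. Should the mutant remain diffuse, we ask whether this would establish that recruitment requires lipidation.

**Review:** The system contains a second, unmeasured candidate for the interaction under test. Whatever it captures is unavailable to the intended one, which then seems ineffective. In guanidine synthesis, for example, a secondary amine used as the base consumes intermediate meant for another amine. Here, endogenous lipidated LC3 could occupy endosomal sites, making G120A's dependence on lipidation look absolute.

The proposed result would leave the requirement unresolved. Some stimuli leave G120A diffuse in wild-type cells but recruit it in ATG5 knockouts, although competition is unproven and this inhibitor is untested. Please test both reporters in parental and ATG5-knockout cells, confirming that the latter lack lipidated LC3, with a vehicle baseline for each combination. Claim a requirement only if normal GFP–LC3 in parental cells alone responds and the target endosomes persist in knockouts.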